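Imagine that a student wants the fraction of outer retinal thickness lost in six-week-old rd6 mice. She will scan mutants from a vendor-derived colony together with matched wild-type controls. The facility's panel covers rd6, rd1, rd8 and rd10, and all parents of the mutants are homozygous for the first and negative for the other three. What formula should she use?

Let W be mean wild-type thickness, M the rd6 mean, and D the mean in rd6 mice also homozygous for *Pde6b* rd10. If a fraction q are such homozygotes, the observed mutant mean is (1 − q)M + qD.

When rd10 carriers slip through rd1-only screening and mate, q averages one-quarter, and their pups' rapid degeneration drags the mean down. Here, every parent tests negative for rd10 itself, so q = 0 and the observed mean estimates M directly. She should scan as planned and report the loss as 1 − M/W.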